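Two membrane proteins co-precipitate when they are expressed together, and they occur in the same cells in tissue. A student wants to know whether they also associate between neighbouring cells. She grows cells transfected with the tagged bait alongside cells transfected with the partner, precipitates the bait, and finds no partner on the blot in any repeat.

**1. Has she excluded association between cells?**

No. The bait may capture a neighbour's partner only when its own membrane also contains partner. Every repeat omitted that component.

**2. Which culture should she add?**

She should mix cells expressing bait plus partner with cells expressing a differently tagged partner, then precipitate the bait.

**3. Which band answers her question?**

Only the neighbour's tag does, since the other version could come from the bait cell. That band must exceed controls with empty-vector neighbours or separately prepared, pooled lysates, and be absent without bait.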